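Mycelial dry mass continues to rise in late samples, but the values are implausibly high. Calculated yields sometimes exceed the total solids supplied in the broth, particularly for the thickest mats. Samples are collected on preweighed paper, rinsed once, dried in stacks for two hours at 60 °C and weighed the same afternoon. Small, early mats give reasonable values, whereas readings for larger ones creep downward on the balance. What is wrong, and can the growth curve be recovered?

The thick mats are almost certainly still wet. Two hours in a stack at 60 °C is far too little, and the falling reading fits water evaporating on the balance, whereas a dry sample tends to gain weight. Trapped broth solids may add a smaller error, but cannot explain a yield above the total supplied.

You can probably recover the curve if you kept the samples:

1. Separate the papers and lay them in a single layer on labelled foil in a ventilated oven. Cut open the thickest mats, keeping all fragments.
2. Dry at 60 to 70 °C for 24 to 48 hours.
3. Cool for 30 minutes in a desiccator, then take them out one at a time and weigh promptly. A large loss from the heaviest mat confirms the diagnosis.
4. Dry for another four hours and reweigh, repeating until weights agree within about 1 mg or 0.5%. Include the early samples so that all points are comparable.
5. Weigh, rinse and dry several unused papers the same way. If the originals were tared without drying, use the blanks' average loss to correct the tares.

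Expect roughly 0.3 to 0.5 g of biomass per gram of sugar consumed, somewhat more in rich broth. Values that remain high suggest retained medium. Flag any samples stored damp for days, because they may have lost mass through respiration or decay.

If the mats were discarded, the late points cannot be rescued with a correction factor, since retained water varies with thickness. Keep the early values as provisional and repeat with three flasks per time point, overlapping the early times.

For that run, tare oven-dried papers, wash each mat three times with distilled water under suction, and dry unstacked to constant weight. Let the largest mat set the drying time for the batch. Very thick mats are easier to lift straight into tared foil pans after washing, or to freeze-dry.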